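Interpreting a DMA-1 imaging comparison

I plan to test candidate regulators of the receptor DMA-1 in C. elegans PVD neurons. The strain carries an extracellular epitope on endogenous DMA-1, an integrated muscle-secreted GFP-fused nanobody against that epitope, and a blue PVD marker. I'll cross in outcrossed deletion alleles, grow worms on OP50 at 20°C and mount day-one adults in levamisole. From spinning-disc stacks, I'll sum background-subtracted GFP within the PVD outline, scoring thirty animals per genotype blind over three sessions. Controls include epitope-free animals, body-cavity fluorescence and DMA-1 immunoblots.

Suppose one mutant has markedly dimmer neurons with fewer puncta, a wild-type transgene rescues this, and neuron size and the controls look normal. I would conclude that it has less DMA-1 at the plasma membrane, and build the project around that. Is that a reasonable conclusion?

A secreted nanobody must first meet DMA-1 at the cell surface, but it need not stay there. When the receptor is endocytosed, the bound GFP travels with it. Because labelling continues throughout development, fluorescence within the PVD outline combines current surface receptor with internalised label that has not yet been quenched or degraded.

Several explanations for dimming are already well covered. Normal body-cavity fluorescence argues against poor nanobody supply, and epitope-free animals address nonspecific uptake. Normal neuron size makes a smaller measuring area unlikely, while normal immunoblots argue against a large fall in total receptor. Rescue ties the phenotype to the deleted gene, although it does not identify which receptor pool has changed.

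The remaining risk is that much of the wild-type signal comes from endosomes. Bright puncta could well be vesicles that have concentrated the nanobody, and GFP can persist in mildly acidic compartments. A mutant with defective endocytosis would then have fewer puncta and dimmer neurons while retaining normal or even increased DMA-1, spread thinly over its plasma membrane. It could pass every listed control and be fully rescued. Reduced surface delivery could produce a similar picture, so nearly opposite mechanisms fit the result. Restricting measurement to the apparent cell edge would help little in the fine dendrites, where spinning-disc imaging cannot resolve the membrane from vesicles beneath it.

It is fairly certain that this measurement alone cannot establish surface loss, although that explanation may prove correct. The result should be read as reduced nanobody accumulation in PVD, with one further experiment before the project is built around it. Tag endogenous DMA-1 extracellularly with superecliptic pHluorin, which is largely dark in acidic vesicles, and compare genotypes without the nanobody, using brief acidification of dissected preparations to distinguish exposed receptor from neutral internal pools. A smaller rapidly quenched signal would support surface loss, whereas an unchanged or larger one would point towards altered uptake or endosomal handling.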